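Microscopy of skin scrapings is supposed to confirm scabies by revealing mites, eggs or fecal pellets. Many slides, though, contain only severed legs or scraps of shell. A reader who has learned the intact shapes can pass over these as debris.

Antibody staining for the protein Vasa is supposed to reveal fruit fly germ cells. A standard antibody sees only one species' Vasa, however, and young germ cells in hybrids may show only the other parent's. They get scored as lost.

In each case, a test that works on familiar specimens omits part of what it should count.

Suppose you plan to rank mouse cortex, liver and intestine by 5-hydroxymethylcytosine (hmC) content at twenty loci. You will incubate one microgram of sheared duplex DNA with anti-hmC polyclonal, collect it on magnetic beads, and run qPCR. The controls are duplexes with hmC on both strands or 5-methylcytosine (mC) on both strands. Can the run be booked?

The positive control represents just one of the target's forms, leaving others free to go unnoticed. It is the intact mite, or the recognised species' Vasa. Tissue DNA also contains hmC opposite mC or plain C, and a tissue rich in the latter would probably rank too low.

For unknown reasons, a polyclonal can bind hmC/hmC and hmC/mC, reject mC/mC, and still almost entirely miss hmC/C. Evidence is limited to one reagent on short probes, so proceed as follows.

1. Prepare matched single-CpG hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C probes, annealed with excess unlabelled strand.
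2. Titrate your lot by native gel shift, with single-stranded hmC DNA as a positive control.
3. Compare shifted/(shifted + free) for hmC/C and hmC/mC.
4. For the ranking, denature the DNA before immunoprecipitation and include an IgG control.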